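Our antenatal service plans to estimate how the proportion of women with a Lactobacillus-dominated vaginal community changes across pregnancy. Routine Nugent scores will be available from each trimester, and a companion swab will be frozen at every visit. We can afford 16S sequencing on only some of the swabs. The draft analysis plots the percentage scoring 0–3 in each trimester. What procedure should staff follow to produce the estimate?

**Estimating community composition from antenatal smears**

A score of 0–3 does not prove Lactobacillus dominance. In nonpregnant US women of reproductive age, communities dominated by Enterococcus or Staphylococcus often score that low, even though the points for absent lactobacilli would imply an intermediate result. Whether our pregnant patients show the same pattern needs checking before we draw the curve.

1. Define dominance in advance, for example as more than half of reads from Lactobacillus. This fixes the quantity being estimated.

2. Randomly select swabs within each trimester and Nugent category, taking one per woman. Sample the 0–3 category generously, since any misleading low scores will be there.

3. Keep slide readers blind to the profiles. A reader who knows the dominant organism may adjust the score to suit it.

4. Flag profiles with little Lactobacillus, Gardnerella or BVAB1. These are community state type IV-C, whose scores are mixed.

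5. Subdivide that group, for instance with VALENCIA, into C0 (no dominant taxon), C1 (Streptococcus), C2 (Enterococcus), C3 (Bifidobacterium) and C4 (Staphylococcus). Pooling could hide the behaviour of C2 and C4.

6. Tabulate every community type against the three score categories, weighting for the selection in step 2. Include the common types, because the usual reading also needs confirming in pregnancy.

7. For each trimester, calculate the fraction d of sequenced swabs in each score category that are Lactobacillus-dominated. With w as that category's share of all routine smears, a starting estimate is:

   Dominance = w(low) × d(low) + w(intermediate) × d(intermediate) + w(high) × d(high).

   This stops low-scoring C2 and C4 samples from being credited to Lactobacillus.

8. Compare the estimate with a fresh set of paired samples to see whether it carries over, and report its confidence interval.

If a trimester has too few pairs, sequence more of its frozen swabs. Until then, label that point "percentage scoring 0–3" and keep it off the dominance curve.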